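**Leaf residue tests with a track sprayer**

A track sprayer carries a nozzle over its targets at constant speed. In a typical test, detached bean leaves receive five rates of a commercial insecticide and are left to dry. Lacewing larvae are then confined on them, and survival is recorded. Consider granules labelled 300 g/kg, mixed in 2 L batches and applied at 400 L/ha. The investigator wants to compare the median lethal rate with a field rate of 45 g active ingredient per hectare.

The rate on the leaves depends on both the volume deposited and its concentration. Adjusting speed and pressure controls only the volume, usually to within several percent. The product's strength can be a larger source of error, lying anywhere from roughly three quarters of the declared value to well over a quarter above it. Weak product understates toxicity, and strong product overstates it. Because these limits rest on sparse evidence and may include analytical error, each pack needs its own measurement.

1. **Establish the content.** Analyse three representative portions by validated liquid or gas chromatography with a certified standard, even when the pack is fresh. Confirm acceptable recovery and agreement, and rerun unexpected results.

2. **Mix from that value.** The mass required in grams is 1000RV/(DC), for rate R in g/ha, batch volume V in litres, deposit D in L/ha and measured content C in g/kg. Here the label suggests 0.75 g for the field rate, whereas a content of 250 g/kg would call for 0.90 g.

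3. **Verify the liquid.** Analyse a sample of each stirred batch, taken while filling the reservoir. Investigate any mismatch for settling, breakdown, or mixing or assay mistakes.

4. **Measure the deposit.** Spray tared discs at leaf height before, during and after the series, and weigh them at once. For dilute aqueous sprays, 4 mg/cm² is about 400 L/ha.

5. **Use the delivered rate.** Multiply analysed concentration in g/L by measured deposit in L/ha. Fit survival to these values and confirm that the series reaches the field rate.

Samples awaiting analysis should be frozen with spiked stability controls. Where analysis is impossible, seek a lot-specific certificate, identify rates as nominal and extend the series upwards. The assay is less important when results refer only to formulated product or the safety margin is very wide.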